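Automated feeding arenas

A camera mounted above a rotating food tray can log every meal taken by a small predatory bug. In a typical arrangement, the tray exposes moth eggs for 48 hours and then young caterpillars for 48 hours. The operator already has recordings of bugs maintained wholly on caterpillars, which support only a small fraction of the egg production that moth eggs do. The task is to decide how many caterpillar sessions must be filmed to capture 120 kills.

Multiply the caterpillar-only kill rate by about 0.3 before booking any camera time. The old recordings show undernourished animals. A bug that has just spent two days on moth eggs appears to live off its reserves, and it passes up most poor prey even when the tray offers nothing else.

Expected kills per session are r × B, where B is the caterpillar-only rate and r is the multiplier. Suppose B is five. The unadjusted rate suggests 24 sessions, whereas 0.3 × 5 gives 1.5 kills per session and calls for 80. Since caterpillars are exposed only half the time, kills accumulate at about 15% of the continuous rate. If both foods are exposed together, begin with r near 0.1.

These multipliers are rough and have been established for very little beyond one predator and pair of foods. Film several full cycles beside caterpillar-only arenas, stock both with the same surplus, and calculate r from the two rates. Expect it to be higher with longer gaps, better prey or predators that store little.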